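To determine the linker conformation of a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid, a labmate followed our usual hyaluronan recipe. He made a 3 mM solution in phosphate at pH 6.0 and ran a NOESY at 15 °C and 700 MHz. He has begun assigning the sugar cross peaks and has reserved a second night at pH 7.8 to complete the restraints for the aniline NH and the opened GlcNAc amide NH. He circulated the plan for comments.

The main change is to make pH 9.4 the leading candidate for the second night. A value of 7.8 looks sensible from generic exchange rates, which predict losing the amide above 9. This amide tolerates more base than that, however, and the aniline NH appears to undergo protonation-driven exchange well past neutrality. His existing spectrum may hold useful restraints, but neither planned pH is likely to be best for the pair.

First, he should make sure the solvent is 95% H2O and 5% D2O. He should then take quick 1D spectra at 15 °C, for example at pH 6, 7, 8, 8.5, 8.8, 9.1, 9.4, 9.7 and 10. The screen matters because 9.4 is known for this compound alone and may vary with buffer and temperature. Further cooling should help if the peaks are barely usable.

At each point, he should inspect the two linker protons themselves, since the other amide may respond differently. Exchange broadens a line by about k/π hertz, so a rate of 30 per second adds about 10 Hz. The NOESY belongs at the pH that best serves the weaker signal.

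Next, he should assign proton and carbon shifts at both that pH and 6.0. Negligible differences justify applying the model throughout the range, whereas substantial ones mean he may have characterized only the alkaline form.

For the calculation, residues with the same shifts as in unmodified hyaluronan can retain their established conformations. Any unmodified reference sugar should stay near pH 6, because base can damage its reducing end. The opened ring requires its own NOEs and three-bond couplings, fitted with several conformers together.

Finally, he should plot each NH shift against temperature. A shallow aniline slope, around 2 to 3 ppb/K in magnitude, would point to hydrogen bonding with the ortho carboxylate.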